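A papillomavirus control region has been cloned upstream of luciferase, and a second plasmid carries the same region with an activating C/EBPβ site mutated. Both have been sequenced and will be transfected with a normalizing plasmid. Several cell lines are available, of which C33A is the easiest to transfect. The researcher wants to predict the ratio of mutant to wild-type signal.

A binding site adds to reporter output only when the cell supplies the factor and its coactivators. In a simple model, let B be output without the site, A its full contribution, and h the host's support, from 0 to 1. Wild type yields B + hA and the mutant yields B, so

mutant/wild type = B/(B + hA).

Assuming a standard twofold drop ignores h. With A = 3B, full support gives 0.25, while no support gives 1.

For HPV18 and HPV33, predict about 1 in C33A, although losses can reach fourfold in HeLa, keratinocytes or U2OS. C33A has little or no BRM and BRG1, the SWI/SNF ATPases that assist C/EBPβ, which is a plausible but untested explanation.

Therefore establish h before estimating the effect. Immunoblot for both ATPases, then pilot your plasmids and a known activating-site mutant in the intended line alongside HeLa. Stimulation by overexpressed C/EBPβ cannot establish h, because it might raise B indirectly. Findings differ between laboratories, so let your pilot decide the host.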